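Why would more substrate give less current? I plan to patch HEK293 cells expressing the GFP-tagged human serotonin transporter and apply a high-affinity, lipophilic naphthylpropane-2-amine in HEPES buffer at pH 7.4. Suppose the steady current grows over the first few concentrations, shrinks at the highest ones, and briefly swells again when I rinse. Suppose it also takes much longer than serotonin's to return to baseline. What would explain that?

These amines can give exactly that pattern. The downturn and rebound depend on external pH, but the reason is less certain. Probably the neutral amine enters the cell, inhibits from inside and leaks back out. It might instead linger in the membrane or tubing, and pH might affect the transporter itself.

Results differ between labs, so compare the amine and serotonin at pH 7.4 and 5.5 on your rig. For the acidic bath, replace 10 mM HEPES with 10 mM MES, leaving the pipette at pH 7.2. Acid gives larger currents and saturating curves, though Km can roughly double and some rebound can remain.

Even then, decay in buffer can be slow, and that comes from rebinding. With high internal potassium at pH 5.5, switch from about 1.5 µM amine straight into 100 µM cocaine within 100 ms. Treat serotonin identically and fit single exponentials. The whole rate difference can disappear, although decay after 15 µM can stay somewhat slower.

Adopt acid if it helps and preserves serotonin's response. If cocaine removes the tail, don't report buffer decay as an off-rate.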